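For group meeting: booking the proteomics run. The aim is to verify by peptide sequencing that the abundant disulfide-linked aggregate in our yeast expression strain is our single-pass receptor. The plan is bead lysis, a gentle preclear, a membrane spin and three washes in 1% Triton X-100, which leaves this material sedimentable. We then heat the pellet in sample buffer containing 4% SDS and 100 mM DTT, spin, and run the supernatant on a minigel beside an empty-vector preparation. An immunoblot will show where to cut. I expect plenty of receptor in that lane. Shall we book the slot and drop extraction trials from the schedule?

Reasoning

The main issue is whether material that stays sedimentable in Triton will enter the supernatant in sample buffer, since anything still insoluble is discarded at the last spin. Triton is a mild detergent that neither unfolds most proteins nor breaks disulfides, so surviving three washes says little about resistance to the final extraction. Hot 4% SDS with 100 mM DTT attacks both the noncovalent contacts and the crosslinks known to hold this aggregate together.

Heating can itself aggregate very hydrophobic membrane proteins, but that is chiefly a problem for those with many transmembrane helices, and this receptor has one. An exceptionally resistant amyloid or a nonreducible crosslink could also leave protein behind, yet nothing described points to either. Because the material is abundant, even partial recovery should be enough for sequencing. The membrane-spanning segment may yield poor peptides, but the soluble regions should supply usable ones, and the immunoblot will locate the receptor even if glycosylation shifts its migration.

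The empty-vector strain lacks the burden of expression as well as the receptor, so a band unique to the expression strain could include induced chaperones or trapped host proteins. That would weaken an identification based on the gel pattern alone. Here, sequencing distinguishes receptor from yeast proteins directly, and their relative signals will give a rough indication of whether it is a major component of the slice.

Plenty of receptor in that lane is a reasonable expectation if the aggregate is what it appears to be, and extraction is unlikely to be the limiting step. Book the slot and drop the extraction trials.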